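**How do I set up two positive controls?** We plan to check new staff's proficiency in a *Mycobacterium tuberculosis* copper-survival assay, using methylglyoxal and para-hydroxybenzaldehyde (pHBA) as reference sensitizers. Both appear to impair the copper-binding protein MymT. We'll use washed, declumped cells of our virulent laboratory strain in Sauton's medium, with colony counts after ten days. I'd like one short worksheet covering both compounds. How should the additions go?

**Best answer.** Most people would warn you about clumps making counts erratic, but you're already declumping. The catch is that one worksheet invites one procedure for two unlike reagents. Each may have its own working range, and whichever lies further from the chosen conditions will underperform. Plant scientists see this when they inject wall-digesting enzymes into leaves in a single buffer, and an enzyme that prefers a different pH barely softens the tissue.

In your assay, the sensitive condition is when the aldehyde arrives. Either uniform schedule could make one control fail, and a competent trainee would get the blame. You couldn't deduce the directions from the shared target: methylglyoxal sensitizes alongside copper but protects as a pretreatment, while pHBA sensitizes as a pretreatment and seems to protect alongside copper.

Write two separate lines. On day −1, dispense cells at an OD580 of 0.08 and give the pHBA wells 1.2 mM. On day 0, add several copper concentrations around 30 µM, and simultaneously give the methylglyoxal wells a fresh dose that is nontoxic alone. Require untreated, copper-only and aldehyde-only wells for each line.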